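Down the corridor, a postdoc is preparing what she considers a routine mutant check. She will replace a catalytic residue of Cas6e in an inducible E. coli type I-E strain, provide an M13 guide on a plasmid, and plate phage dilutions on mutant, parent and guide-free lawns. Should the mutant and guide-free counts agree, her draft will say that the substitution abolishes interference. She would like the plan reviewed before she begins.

Transform the mutant and its parent with target, escape and empty plasmids before writing that sentence. In this system, cells lacking Cas6e altogether can show no M13 protection yet reduce target-plasmid transformation about tenfold. Matching plaque counts would therefore leave her point mutant unresolved.

The target needs the protospacer and a functional PAM, and the escape version needs one protospacer mutation that abolishes targeting. All three plasmids must coexist with her guide plasmid. Because she is disabling the processing nuclease, the guide must be made without processing, for example as a transcript ended by a terminator.

She should induce both strains before making them competent, electroporate 10 ng of each plasmid separately, select for it, and calculate colonies per microgram. At least three repeats are needed, with comparisons made within each strain. The escape plasmid rules out poor competence and nonspecific insert effects.

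With the parent dropping roughly 100-fold, she should write "retains residual interference" if the mutant drops on the target alone, and "no interference detectable under these conditions" if it shows no drop.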